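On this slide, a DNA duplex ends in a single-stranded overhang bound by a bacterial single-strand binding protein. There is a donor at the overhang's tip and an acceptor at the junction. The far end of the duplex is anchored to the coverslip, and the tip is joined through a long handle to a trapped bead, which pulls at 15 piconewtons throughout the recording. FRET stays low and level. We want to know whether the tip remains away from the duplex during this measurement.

A quick verdict of "extended" can be wrong when a free tip loops onto the duplex at a spot distant from the acceptor. In that situation, you would compare several acceptor positions. But this tip is attached to a bead pulling at 15 piconewtons. Bringing it back even four nanometers would cost roughly fifteen times the thermal energy, so it cannot wander over to the duplex. Confirm that the acceptor is active, take the low signal at face value, and report that the tip stays away under this load. You need no additional constructs.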